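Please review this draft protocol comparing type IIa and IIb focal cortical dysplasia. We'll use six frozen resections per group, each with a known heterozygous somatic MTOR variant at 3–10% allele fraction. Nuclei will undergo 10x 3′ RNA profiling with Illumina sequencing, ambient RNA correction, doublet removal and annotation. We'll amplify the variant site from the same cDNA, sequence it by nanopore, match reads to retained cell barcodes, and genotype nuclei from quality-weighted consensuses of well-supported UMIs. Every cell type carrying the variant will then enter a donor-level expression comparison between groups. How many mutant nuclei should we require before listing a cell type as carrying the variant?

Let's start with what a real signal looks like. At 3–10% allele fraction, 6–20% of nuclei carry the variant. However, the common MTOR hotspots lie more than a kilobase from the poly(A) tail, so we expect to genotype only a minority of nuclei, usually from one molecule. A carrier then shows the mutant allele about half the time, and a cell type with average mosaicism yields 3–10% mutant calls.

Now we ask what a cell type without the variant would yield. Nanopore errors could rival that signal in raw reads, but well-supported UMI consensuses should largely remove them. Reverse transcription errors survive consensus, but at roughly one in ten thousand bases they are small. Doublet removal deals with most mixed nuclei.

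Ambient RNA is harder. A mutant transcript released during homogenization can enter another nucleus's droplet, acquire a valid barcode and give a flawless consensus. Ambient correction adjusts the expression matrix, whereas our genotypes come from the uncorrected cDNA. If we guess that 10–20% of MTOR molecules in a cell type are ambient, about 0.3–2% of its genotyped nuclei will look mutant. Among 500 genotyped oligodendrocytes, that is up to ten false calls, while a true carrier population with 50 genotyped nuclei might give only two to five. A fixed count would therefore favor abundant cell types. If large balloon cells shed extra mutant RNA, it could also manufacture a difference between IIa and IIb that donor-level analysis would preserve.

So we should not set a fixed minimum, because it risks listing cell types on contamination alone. Our error budget also assumes something we haven't tested, that every well-supported barcode and UMI pair represents an original transcript. Agreement among amplified reads cannot prove that. Can we corroborate the molecules themselves? The same cDNA went through Illumina sequencing, so some of the real pairs will be recorded there under MTOR.

What no estimate from these facts would give us, but experimental results suggest, is that calls matched by barcode alone can produce several times too many mutants, while also matching the UMI can give a more credible set of carrier types. Support for this is slim, and the mechanism is unknown. We can look for it by comparing each donor's mutant call rate with the expectation above, before and after matching.

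We should establish carrier types from Illumina-confirmed MTOR molecules only, accepting that some types will be too sparse to decide. The larger, barcode-only set then serves just for expression comparisons within established types. Matching won't remove ambient RNA, so if a contested lineage such as microglia still looks mutant, we should genotype its nuclear DNA before ruling either way.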